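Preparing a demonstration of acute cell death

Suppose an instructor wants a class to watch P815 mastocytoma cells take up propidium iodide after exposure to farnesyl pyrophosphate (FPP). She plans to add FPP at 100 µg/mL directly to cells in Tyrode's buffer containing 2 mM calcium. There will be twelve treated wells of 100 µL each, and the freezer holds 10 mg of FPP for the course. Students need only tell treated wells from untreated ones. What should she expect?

She should expect clear killing. These cells need extracellular calcium to die from FPP, Tyrode's buffer supplies it, and her dose lies within the 60–120 µg/mL range that works in that buffer.

The choice of format becomes important when lipid is scarce or a weak response might be mistaken for resistance. Killing can take several times more FPP in physiological buffer than in plain saline with calcium added last, although it is unsettled whether the order or the composition is responsible.

Here, each well uses 10 µg, so the whole class consumes 120 µg, little more than one percent of the stock. Nobody is estimating a threshold, and a dose saving would change nothing about the lesson. Some precipitate may appear at this concentration, so students should identify dead cells by their fluorescent nuclei.

The instructor should add FPP directly to the cells in Tyrode's buffer, place vehicle wells alongside, and have the class follow dye uptake for about an hour.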